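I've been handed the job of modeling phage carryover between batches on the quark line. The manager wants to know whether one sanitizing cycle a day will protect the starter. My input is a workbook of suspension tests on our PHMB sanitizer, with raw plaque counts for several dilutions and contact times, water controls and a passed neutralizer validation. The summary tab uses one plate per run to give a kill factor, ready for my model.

The active ingredient is what stops me. PHMB is a polymeric biguanide, which can gather intact phages into clusters that each make one plaque. Clusters of ten would hide nine survivors in ten, and my model would compound that error every cycle. The validation doesn't reassure me, since it only exposed phage to sanitizer that was already quenched.

Evidence for this effect is sparse, so I need to look at our raw counts. I'll convert every plate to its own titer. Do neighboring tenfold dilutions agree? If they total N plaques at equal volumes, the weaker should hold about N/11, with standard deviation 0.29√N. Then I'll plot titers against time. Do they ever climb by more than the water control wanders?

If either problem recurs, I have no kill factor, and averaging won't make one. I'll use the highest well-supported titer at or after our contact time as minimum survival, warning that carryover could be worse. Even smooth data could conceal stable clusters, so I'll request electron microscopy before modeling lost plaques as destroyed phage.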